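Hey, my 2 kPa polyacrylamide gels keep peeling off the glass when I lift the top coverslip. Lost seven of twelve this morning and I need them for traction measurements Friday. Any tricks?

Most likely the bottom glass is poorly activated, or the top is gripping too hard.

1. Clean the bottoms with plasma or 0.1 M NaOH. Treat with fresh 2% APTES for 5 minutes, rinse thoroughly, then give them 30 minutes in 0.5% glutaraldehyde. Rinse and dry. Old silane is a common culprit.
2. Coat the tops with Rain-X or Sigmacote, then rinse and dry.
3. Use fresh APS and polymerize for 30 minutes in a humid box.
4. Soak in PBS for 15 minutes, then gently slide the top off while submerged.

Test a few today. Gels floating off intact implicate activation, so borrow fresh silane or try bind-silane, while gooey ones mean poor polymerization. Cast double what you need by Wednesday, refrigerate in PBS, and coat and seed Thursday.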